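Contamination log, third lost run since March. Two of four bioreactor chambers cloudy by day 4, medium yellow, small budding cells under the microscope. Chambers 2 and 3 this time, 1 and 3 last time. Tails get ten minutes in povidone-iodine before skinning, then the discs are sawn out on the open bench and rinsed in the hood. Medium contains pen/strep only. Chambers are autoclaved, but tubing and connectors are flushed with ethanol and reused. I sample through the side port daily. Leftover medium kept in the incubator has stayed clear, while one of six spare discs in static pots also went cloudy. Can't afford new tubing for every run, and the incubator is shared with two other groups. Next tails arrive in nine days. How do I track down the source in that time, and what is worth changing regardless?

This looks like yeast, probably from the tails or bench dissection, since a static disc with no tubing also clouded while the medium stayed clear.

Today I'll start a seven-day run without tissue, using the old tubing and sampling only two chambers. Growth in unsampled loops implicates tubing, and growth only in sampled ones implicates the port. I'll also swab the saw, bench, incubator tray and any leftover tail onto Sabouraud agar.

Regardless, I'll disinfect again after skinning, switch to sterile tools, saw in the hood and autoclave the tubing and connectors, replacing anything unsuitable with silicone or polypropylene once. I'll sample less often, through a disinfected needle-free port.

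New discs will get 48 hours in separate pots, with their rinses plated. If yeast persists, I'll add 0.25 to 1 µg/mL amphotericin B to all groups.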